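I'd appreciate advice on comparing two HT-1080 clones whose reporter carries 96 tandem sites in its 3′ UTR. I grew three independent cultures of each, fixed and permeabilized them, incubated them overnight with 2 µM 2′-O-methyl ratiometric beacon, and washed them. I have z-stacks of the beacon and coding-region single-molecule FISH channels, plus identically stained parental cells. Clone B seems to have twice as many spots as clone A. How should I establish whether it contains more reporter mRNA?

Spot counts reflect the RNA pool as it stands after any effect the probe has had on the cell. That matters when 2′-O-methyl beacons against tandem 3′-UTR sites are loaded into living cells, where doses of roughly 1.6 µM or more can raise mRNA and protein in some lines. Your cells were fixed before they met the beacon. Transcription and turnover had already stopped, so 2 µM cannot have raised expression, and an ordinary counting analysis is appropriate.

1. Confirm that both clones were imaged with the same settings, that the stacks span whole cells, and that the spots are not saturated.

2. Outline each cell, excluding those cut off by the image edge. Apply the same exclusion rules to both clones, preferably with the sample names hidden.

3. Use the parental cells to set a threshold for each channel that rejects background and nonspecific staining. Keep those thresholds constant.

4. Detect spots in three dimensions in each channel independently. Inspect the brightest cells for merged spots, since crowding would cause undercounting.

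5. Align the channels and pair spots within one fixed distance. For each clone, divide the pairs by the FISH total to assess missed transcripts, and by the beacon total to assess unconfirmed spots. Expect imperfect agreement, but check that it is similar between clones.

6. Calculate mean spots per cell for every culture. Report the ratio of B to A with a confidence interval, for example from a t interval on the difference in log culture means, transformed back. Your sample size is three cultures per clone.

7. Repeat that calculation with the FISH counts.

If both channels give about twofold and the intervals exclude one, conclude that clone B contains about twice as much reporter mRNA per cell. The images you already have are enough for this analysis.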